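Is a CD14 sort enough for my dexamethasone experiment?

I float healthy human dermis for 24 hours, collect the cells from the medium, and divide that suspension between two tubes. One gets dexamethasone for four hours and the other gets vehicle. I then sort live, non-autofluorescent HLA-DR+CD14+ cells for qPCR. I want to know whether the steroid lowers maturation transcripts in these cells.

Yes. That gate causes trouble when digested dermis is compared with emigrants. Digests include CD1c− macrophages that largely stay put while CD1c+ dendritic cells leave, so subset differences imitate maturation unless you sort CD14+CD1c+ cells from each. Labs disagree somewhat about that split, and anyone making that comparison should verify it by staining the leftover tissue.

Both your tubes, however, come from one suspension divided after migration, so they start with the same cells. Sort as planned, normalize to stable reference genes, and compare steroid with vehicle within each donor.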